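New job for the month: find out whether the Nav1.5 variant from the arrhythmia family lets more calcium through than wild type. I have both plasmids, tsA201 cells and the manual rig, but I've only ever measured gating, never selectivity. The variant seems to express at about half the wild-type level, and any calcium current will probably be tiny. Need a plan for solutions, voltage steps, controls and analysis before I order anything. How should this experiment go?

I'd measure calcium and sodium currents in each cell and compare their ratio, which cancels the expression difference.

For the pipette, use (mM) 130 NMDG, 10 EGTA, 2 MgCl2 and 10 HEPES, brought to pH 7.3 with methanesulfonic acid. Don't substitute your usual gating internal, because cesium and potassium flow out through Nav1.5, survive TTX subtraction and could hide a tiny calcium current. The reference bath is 20 NaCl, 125 NMDG-Cl and 2 CaCl2, and the test bath is 20 CaCl2 and 120 NMDG-Cl, both with 10 HEPES at pH 7.4. Match osmolarities, use an agar bridge and never titrate with NaOH, since trace sodium mimics calcium permeation.

Hold at −120 mV and step from −80 to +60 mV for 30 ms, with P/4 subtraction and 80% series resistance compensation. Record in sodium, calcium, sodium again, then calcium with 30 µM citrate-free TTX. Check that TTX blocks the variant, as pore mutations can weaken binding. Include GFP-only cells and, ideally, the calcium-permeable K1419E mutant.

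Average 10 to 20 sweeps and compare peak calcium/sodium ratios in about 12 cells per construct across three transfections. Use each curve's own peak, because calcium shifts gating positive.

Pilot a few cells first. If currents are undetectable, try 100 mM CaCl2 replacing NMDG in the bath, then report an upper limit if necessary. If they're substantial, add 5 mM internal sodium and calculate PCa/PNa from junction-corrected reversal potentials with the divalent GHK equation.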